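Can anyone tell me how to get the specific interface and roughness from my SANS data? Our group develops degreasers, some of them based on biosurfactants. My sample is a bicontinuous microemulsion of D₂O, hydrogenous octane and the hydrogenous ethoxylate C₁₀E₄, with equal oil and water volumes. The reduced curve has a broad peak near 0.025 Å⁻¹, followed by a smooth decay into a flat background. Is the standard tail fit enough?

Your curve arises from the contrast between heavy water and hydrogenous material. The repeating domains produce the peak, while their boundaries produce the tail. When each boundary behaves as one blurred step, that tail follows I = Kq⁻⁴exp(−q²t²), where t is the roughness.

This description can fail with bulky hydrogenous sugar headgroups, which probably create a third scattering level. Their extra high-q signal makes the fitted roughness too low and the area too high, and salt-free charged di-rhamnolipid may leave no usable region. Your surfactant, however, is C₁₀E₄, an ethoxylate with no sugar headgroup. The standard analysis suits it, so go ahead as follows.

1. Fit the peak with the Teubner–Strey model to obtain the period d and correlation length ξ. Your peak position puts d near 2π/0.025, or about 250 Å.

2. Determine the incoherent background, independently if you can, and subtract it.

3. Fit K and t beyond the peak. A plot of ln(q⁴I) against q² has intercept ln K and slope −t². Roughness of around 4–5 Å is typical for ethoxylates.

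4. Confirm the fitting range in the ordinary way, by seeing that q⁴exp(q²t²)I is flat across it.

5. Calculate the invariant Q = ∫q²I dq, extending the curve to low and high q with your fits. If you add more samples later, handle the diffuseness in Q the same way each time.

6. Calculate S/V = πφ(1−φ)K/Q. Here φ is the oil fraction of the oil-plus-water volume, which is 0.5 for you.

7. As a quick check on units, a = (d/2)(S/V)/[φ(1−φ)] should be about 6–7, corresponding to an S/V of roughly 0.013 Å⁻¹.

With that flat region in hand, report S/V and t as ordinary fitted results with their uncertainties, alongside d and ξ. Nothing in this formulation calls for withholding them or collecting extra contrasts.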